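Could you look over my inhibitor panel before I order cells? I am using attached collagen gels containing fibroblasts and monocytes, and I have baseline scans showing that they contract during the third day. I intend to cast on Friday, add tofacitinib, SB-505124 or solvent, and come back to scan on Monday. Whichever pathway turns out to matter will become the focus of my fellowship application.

Plan to come in on Saturday. Cast extra gels, leave them without inhibitor for 24 hours, then add each drug to their existing medium, with solvent controls alongside. Score them with the Friday-dosed gels at 72 hours. Friday dosing alone could wrongly point you to TGF-β only, because SB-505124 (5 µM) tends to work only early, whereas tofacitinib (1 µM) can fail early and block most contraction when delayed. These windows rest on limited evidence, so see whether they repeat across your donors before dropping either pathway.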